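How could a bacterial film grow substantially without its assay noticing? The usual method dissolves all the stain in a well, from both the bottom film and the ring at the surface. When the ring is heavy, even a tripling below barely shifts the reading. Any large, unresponsive component can do this to a total, so keep it in mind as we turn to your proposal.

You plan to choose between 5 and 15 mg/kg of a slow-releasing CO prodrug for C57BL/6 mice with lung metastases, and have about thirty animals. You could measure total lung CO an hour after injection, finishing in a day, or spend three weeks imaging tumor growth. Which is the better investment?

The quick option also lumps two pools together. The lung's own CO, roughly 8–9 pmol/mg, is your ring, and the drug's brief contribution is your bottom film. The first probably masks the second, so you might abandon a lower dose that works.

You can inspect a well's regions separately, but your assay offers no such view. Take the three weeks, because an effective dose need not measurably increase tissue CO. Check tolerability first, give each dose its own CO-depleted control, and image about six mice per group weekly. Carry forward the lowest tolerated dose that slows growth enough to matter, with a 95% confidence interval that excludes zero.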